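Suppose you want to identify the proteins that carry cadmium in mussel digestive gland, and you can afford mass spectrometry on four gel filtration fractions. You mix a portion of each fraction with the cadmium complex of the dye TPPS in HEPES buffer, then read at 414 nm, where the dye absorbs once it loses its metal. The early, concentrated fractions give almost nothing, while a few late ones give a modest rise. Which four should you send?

The silent fractions are the ones richest in protein, and they met the dye in plain buffer. Proteins can bind metal-free TPPS and move its absorbance to longer wavelengths. The cadmium complex sits only 18 nm away, at 432 nm, so a protein can take the metal, capture the released dye and appear to have done nothing. Your shortlist could omit the very carriers you want.

Before choosing, retest with SDS, which suppresses dye binding to protein. Use final concentrations of 0.1% SDS, 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Check that cadmium-free dye stays at 414 nm with SDS and your most concentrated fraction. Then scan from 400 to 450 nm, selecting fractions that gain at 414 nm and lose at 432 nm against a protein-free blank. Send untreated portions of those.

Don't read signal height as affinity, because this test is qualitative. It has been tried on few samples and may miss weak, slow or detergent-sensitive binders, so confirm your eventual candidates by calorimetry.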